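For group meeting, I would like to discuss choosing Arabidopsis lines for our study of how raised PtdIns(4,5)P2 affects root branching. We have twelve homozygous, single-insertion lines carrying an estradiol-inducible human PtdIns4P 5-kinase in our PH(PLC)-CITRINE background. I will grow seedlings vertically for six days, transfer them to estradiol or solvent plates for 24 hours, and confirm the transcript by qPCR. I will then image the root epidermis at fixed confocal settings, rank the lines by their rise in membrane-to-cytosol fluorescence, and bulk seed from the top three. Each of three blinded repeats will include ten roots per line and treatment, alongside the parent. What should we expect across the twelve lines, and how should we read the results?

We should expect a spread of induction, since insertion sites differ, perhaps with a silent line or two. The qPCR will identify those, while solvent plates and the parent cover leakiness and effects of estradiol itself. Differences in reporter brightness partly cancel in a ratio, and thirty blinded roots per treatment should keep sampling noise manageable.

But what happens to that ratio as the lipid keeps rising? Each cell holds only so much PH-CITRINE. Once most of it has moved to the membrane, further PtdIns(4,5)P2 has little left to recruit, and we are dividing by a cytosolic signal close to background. That ceiling assumes the reporter moves in the first place. If a line gave no response, could we tell an inactive kinase from a sensor that misses its product? We could not, because nothing else in the screen measures lipid. It has been found experimentally that this sensor can stay in the cytosol of Arabidopsis roots despite a very large kinase-driven rise in PtdInsP2, and no argument from binding would have told us so. The evidence is limited and the reason unknown, but our best lines could look just like the parent.

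So let's choose by direct measurement, which also avoids any imaging ceiling. We will radiolabel three replicate samples of all twelve lines and the parent, with and without estradiol, and quantify PtdInsP2 and PtdInsP by thin-layer chromatography. We will bulk the three whose PtdInsP2 fraction and product-to-substrate ratio rise most consistently from a parent-like baseline. Flat images beside a clear lipid increase will tell us that the reporter has missed the change.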